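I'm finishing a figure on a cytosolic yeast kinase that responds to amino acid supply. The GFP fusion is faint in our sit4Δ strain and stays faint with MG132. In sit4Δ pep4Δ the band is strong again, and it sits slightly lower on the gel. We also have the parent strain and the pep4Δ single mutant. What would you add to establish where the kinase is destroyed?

The lower position of the rescued band catches my eye. It could mean that deleting PEP4 removed a phosphorylation that triggers turnover, perhaps by altering amino acid pools and TORC1. That chain of events is conjecture, but it would restore your kinase without the vacuole ever handling it.

Run extracts from all four strains with and without lambda phosphatase. If the slower form collapses onto the rescued band, suspect an upstream effect.

The deciding evidence is location. Counterstain the strains with CMAC and score vacuolar and cytoplasmic GFP in individual cells from separate cultures. A direct substrate should gather in the double mutant's vacuoles. In sit4Δ alone, it should leave luminal fluorescence and protease-resistant GFP at about 27 kDa. Expect free GFP / (free GFP + intact fusion) to climb in sit4Δ and sink without Pep4. Include a tagged, endocytosed permease as a control, and validate MG132 on a known proteasome target.

Name the vacuole only if both accumulation and Pep4-dependent cleavage appear. If the kinase returns in the cytoplasm, describe its loss as Pep4-dependent, possibly indirectly, with the site unsettled.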